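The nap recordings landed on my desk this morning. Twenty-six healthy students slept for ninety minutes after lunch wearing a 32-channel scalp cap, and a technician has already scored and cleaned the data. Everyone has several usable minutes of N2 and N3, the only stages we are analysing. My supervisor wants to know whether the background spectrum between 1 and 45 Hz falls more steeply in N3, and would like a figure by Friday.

The natural first move is to fit a straight line in log-log coordinates, allowing for peaks, and compare its exponent between stages. Is there any reason not to?

That approach misleads when the spectrum bends inside the fitted range. If the bend, or knee, moves lower, more of the range lies on the falling portion, and the line steepens even though the decay above the bend is unchanged. This matters in intracranial sleep recordings, where knee frequency appears to carry the stage effect and the knee-model exponent is nearly the same in N2, N3 and REM.

These students wore scalp caps, though. At the scalp, N2 and N3 tend to be described better without a knee, and the intracranial expectations do not transfer. I will use the ordinary fit.

1. I will compute Welch spectra with 15-second windows for each student, channel and stage, and look over the log-log plots as I always do.
2. I will fit log10 P(f) = b − χ·log10(f) over 1–45 Hz, where b is the offset and χ the exponent. Allowing up to eight peaks, 1–12 Hz wide, keeps spindles from tilting the line.
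3. I will check the residuals for poor fits, particularly at channels prone to muscle activity, and apply the same exclusion rule to both stages.
4. I will average χ over the same channels in each stage, leaving one pair of values per student.
5. I will run a paired test and report the mean N3 minus N2 difference with its confidence interval.

Friday's figure will show the average spectra beside each student's two exponents, joined by a line. If χ is larger in N3, I will report that the scalp spectrum is steeper in that stage.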